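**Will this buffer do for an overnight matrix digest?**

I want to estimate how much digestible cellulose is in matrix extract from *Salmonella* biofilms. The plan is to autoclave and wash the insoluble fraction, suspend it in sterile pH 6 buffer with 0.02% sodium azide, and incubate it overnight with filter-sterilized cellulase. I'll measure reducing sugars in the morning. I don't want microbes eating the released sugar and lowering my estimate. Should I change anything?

**Best answer**

Your buffer is fine for this job. There is a setting in which 0.02% azide falls far short, namely trying to stop metabolism in an intact, living biofilm. A day-old *S.* Typhimurium biofilm in dilute broth needs roughly 6% for 2 hours to lose its reporter luminescence fully. That much azide brings a heavy salt load, so people asking whether dispersal needs active cells have to titrate it and run washout and sodium chloride controls.

Your material goes through the autoclave, however, so no living biofilm enters the tube. The azide is there to keep a stray contaminant from multiplying overnight, and an ordinary preservative concentration suits that purpose. Raising it would add hazard and salt with nothing to gain.

Set up the usual extract-only and enzyme-only blanks, prepare your glucose standards in the same buffer, and subtract the background from the digest reading. Cap the tubes, choose an alkaline reducing-sugar assay because azide must not be acidified, and collect the liquid as chemical waste. Run the digest with 0.02% as planned.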